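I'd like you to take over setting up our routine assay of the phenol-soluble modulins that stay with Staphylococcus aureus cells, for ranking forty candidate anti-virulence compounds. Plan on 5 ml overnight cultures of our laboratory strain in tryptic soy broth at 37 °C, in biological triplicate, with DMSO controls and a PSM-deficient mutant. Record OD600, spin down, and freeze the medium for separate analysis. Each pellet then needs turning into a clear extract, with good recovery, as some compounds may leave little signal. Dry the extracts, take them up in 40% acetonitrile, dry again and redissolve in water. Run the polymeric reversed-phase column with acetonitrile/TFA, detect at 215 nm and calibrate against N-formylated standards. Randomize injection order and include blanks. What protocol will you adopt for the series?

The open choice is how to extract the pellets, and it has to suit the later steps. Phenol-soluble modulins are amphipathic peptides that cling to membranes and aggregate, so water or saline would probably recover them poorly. A detergent or chaotrope is the natural alternative, which leaves the question of whether to lyse the cells first. The extract must be cleared, so any peptide that clings to broken cell material would be thrown away. That makes a loss possible, but the net result had to be measured, and the limited evidence so far points one way: lysostaphin followed by 2% CHAPS releases more protein yet recovers less PSM than washing intact cells. Compounds that leave little signal could then become impossible to rank.

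This applies to broth-grown cells that are digested and then cleared, and these overnight cultures would fit that description. The cause is unconfirmed, and the size may vary with strain. Other lysis methods and biofilm fibres may behave differently. Intact cells give good recovery with either 2% CHAPS or 6 M guanidine hydrochloride, and guanidine does little damage to the column.

The adopted protocol is to vortex each unlysed pellet for ten minutes in 300 µl of 6 M guanidine hydrochloride and spin for five minutes at about 20,000 g. The supernatant is dried and analyzed as planned, and reported as extractable surface PSM per OD unit.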